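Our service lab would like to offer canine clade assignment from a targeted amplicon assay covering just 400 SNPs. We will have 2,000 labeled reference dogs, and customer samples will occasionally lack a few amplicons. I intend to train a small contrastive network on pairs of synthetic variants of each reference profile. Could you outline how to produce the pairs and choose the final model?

The natural choice is to imitate amplicon dropout by masking calls, but masking alone can leave a lot of accuracy unused. With dense canine panels, its held-out error is about four times that of flipping alleles, and raising the dropout doesn't fix it. A 400-marker assay is outside the range where that advantage is known, so treat flipping as your leading candidate and test it.

For each member of a pair, sample fresh flipping and masking probabilities uniformly from close to zero up to 0.99. Flip first, sending 0 and 2 to 1, and sending 1 to either extreme equally often. Then mask, and use four one-hot channels, including one for no call.

Train that model alongside flip-only and mask-only versions, using multiple seeds. Evaluate three-nearest-neighbor clade calls on reference dogs excluded from training, with gaps like those you expect from customers.

If flipping's margin over masking is larger than the seed variability, make it the main corruption and retain masking, since tolerance of gaps isn't established for flipping alone. Otherwise, launch the version that best handles your incomplete profiles.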